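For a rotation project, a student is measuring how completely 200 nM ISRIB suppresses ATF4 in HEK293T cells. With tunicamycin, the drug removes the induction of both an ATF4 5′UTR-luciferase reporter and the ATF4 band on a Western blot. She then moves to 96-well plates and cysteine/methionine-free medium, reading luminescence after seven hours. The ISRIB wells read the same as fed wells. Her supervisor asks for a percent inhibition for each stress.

**1. Can she report complete suppression of ATF4 during starvation?**

No, because she has measured only the reporter there. In cells lacking cysteine and methionine, ISRIB can abolish reporter induction yet leave an ATF4 band between the fed and starved levels. Agreement under ER stress does not transfer.

The reason is unsettled. Starvation raises the reporter only weakly, leaving little room to see a residual response, and scarce amino acids may restrict luciferase production. The reporter also misses ATF4's own transcription and degradation.

**2. How should she obtain the percentages?**

She should prepare fed, starved and tunicamycin-treated cultures in replicate, each with vehicle or ISRIB, and harvest for luminescence and blotting at the same hour. Before normalizing, she should examine the reporter's fold induction, since erasing a small rise says little about whether the response is gone.

For each stress and each assay, she then computes 100 × (S − I)/(S − U). Here S is stress alone, I is stress with ISRIB, and U is unstressed. The result is unreliable if S − U is close to the scatter among replicates. She should present the two percentages separately and rest any statement about ATF4 protein on the blot.

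**3. If a band remains, has the drug failed?**

A blocked tunicamycin control shows that the drug is active. Persistent eIF2α phosphorylation is also expected, because ISRIB acts downstream of it. To explore the remaining ATF4, she can titrate ISRIB to look for a plateau and measure ATF4 mRNA and protein decay. A luciferase without the upstream open reading frames would expose general limits on synthesis.

She must determine the size of any gap herself. The evidence covers one cell line at one dose, timing may contribute, and the effect is not established for other ways of activating GCN2.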